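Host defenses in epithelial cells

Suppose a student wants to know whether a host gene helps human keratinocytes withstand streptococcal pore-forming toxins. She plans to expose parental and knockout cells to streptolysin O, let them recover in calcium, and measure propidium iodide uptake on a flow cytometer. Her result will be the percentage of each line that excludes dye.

A quick analysis could wrongly dismiss the gene. In mouse fibroblasts given a mild dose, two lines can have similar bright fractions even though the dim peak of one has moved to higher fluorescence. A gate in the trough between the peaks ignores that extra uptake. Laboratories do not all obtain this pattern, and in keratinocytes it is something to anticipate and check.

The most useful precautions are to vary wound strength and to look at whole histograms. The student should run untreated cells and three or four titrated doses, allowing one and five minutes of recovery. She should then overlay each histogram on its untreated control and score it at both the trough and the control's upper edge. Calcium-free samples, with at least one nonsaturating dose, show whether the lines are wounded equally. Wounding and untreated baselines must be matched before a difference is attributed to repair.

If the scores agree and the dim peaks stay put, she should keep the trough gate and five minutes. If a tighter gate or shorter recovery consistently reveals a hidden difference, she should adopt it.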